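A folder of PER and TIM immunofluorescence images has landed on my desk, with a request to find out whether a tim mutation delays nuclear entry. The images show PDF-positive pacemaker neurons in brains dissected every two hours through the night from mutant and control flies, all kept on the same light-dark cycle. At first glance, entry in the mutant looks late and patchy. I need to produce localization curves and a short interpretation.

Late, partial entry would make me cautious in S2 cultures. Some sublines appear to lack enough importin α1, so there I would compare cells with and without the added full-length protein before reading the lag as clock timing. These images, though, come from pacemaker neurons in flies. There is no cultured subline to create that bottleneck, and extra importin α1 does not appear to change period in the animal. This is already the preparation in which a culture result would need confirming, so I can proceed with the ordinary comparison.

I will have the filenames coded, identify the neurons by PDF staining, and classify PER and TIM as cytoplasmic, uniform or nuclear. Then I will calculate the fractions for each brain and plot them against time of night, treating brains as the replicates. I will compare when entry starts and how far it gets in each genotype. If the mutant curve is consistently later, I will report that the mutation delays nuclear accumulation in pacemaker neurons.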